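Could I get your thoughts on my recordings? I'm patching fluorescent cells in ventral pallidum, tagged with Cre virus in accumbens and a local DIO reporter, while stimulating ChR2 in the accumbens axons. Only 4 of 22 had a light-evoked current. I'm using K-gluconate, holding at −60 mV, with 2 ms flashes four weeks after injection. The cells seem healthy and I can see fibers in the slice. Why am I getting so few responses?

My best bet is that you are holding too close to the chloride reversal potential. Accumbens input is GABAergic, and a typical K-gluconate internal puts reversal around −65 to −85 mV. If you haven't corrected the junction potential, your −60 mV is really about −73 mV, so even a strong connection could be nearly invisible.

On your next few cells, average ten to twenty sweeps at −60 and again at −40 mV. Outward currents that emerge and are blocked by 10 µM gabazine would settle it. For the real dataset, use cesium methanesulfonate at 0 mV, or roughly 130 mM CsCl at −70 mV with NBQX and APV. Include 2 to 5 mM QX-314. If you also need firing properties, keep K-gluconate and test depolarized.

The next possibility is that you are selecting the wrong cells. Assuming your Cre virus is AAV1, it travels retrogradely as well as transsynaptically, and ventral pallidum projects back to accumbens. Fluorescence therefore doesn't guarantee accumbens input, and with a retrograde vector you are explicitly selecting those projection neurons. Patch unlabeled neighbors within the same fiber field under the improved conditions. If they respond and labeled cells don't, selection is the likely explanation.

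If neither group responds, suspect weak stimulation or mismatched injections. Measure the blue light under the objective, aiming for about 5 to 10 mW/mm², and try 5 ms pulses with 15 to 20 seconds between sweeps. The projection is topographic, so record where the fibers are densest and check that both accumbens injections covered the same subregion. Also confirm that those fibers carry the ChR2 fluorophore, since your reporter fills local axons too. Four weeks is normally enough for expression.

Once responses appear, confirm that they are monosynaptic with 1 µM TTX followed by 100 µM 4-AP. Keep the original 22 cells out of your connectivity estimate, because their negatives are uninterpretable.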